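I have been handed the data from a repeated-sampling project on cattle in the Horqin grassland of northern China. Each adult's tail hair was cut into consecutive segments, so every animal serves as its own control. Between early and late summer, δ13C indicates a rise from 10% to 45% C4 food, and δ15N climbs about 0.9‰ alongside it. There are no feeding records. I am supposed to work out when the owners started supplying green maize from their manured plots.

I should subtract the rise expected from wild plants before dating any change in feeding. Following one cow controls for her identity, but her pasture still changes with the season. Wild C4 herbs in this semi-arid region can exceed adjacent C3 herbs in δ15N by about 2.3‰, or some 1–5‰ across species, so a summer flush could push up both curves.

For each segment, I will calculate residual = change in δ15N − D × change in C4 fraction, with D being that plant offset. If the forages differ in nitrogen concentration, I need their shares of dietary nitrogen instead. Overall, 2.3 × 0.35 predicts 0.8‰, nearly the entire climb.

I will carry through errors in D, diet and the paired differences, testing 1–5‰, zero and negative offsets. Only a clearly positive residual would suggest manured feed, and water stress or dung-rich grazing could also produce one. A negligible residual leaves maize possible but unnecessary.

Published offsets vary and sometimes reverse, so I will check the grazed species side by side on unmanured ground.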